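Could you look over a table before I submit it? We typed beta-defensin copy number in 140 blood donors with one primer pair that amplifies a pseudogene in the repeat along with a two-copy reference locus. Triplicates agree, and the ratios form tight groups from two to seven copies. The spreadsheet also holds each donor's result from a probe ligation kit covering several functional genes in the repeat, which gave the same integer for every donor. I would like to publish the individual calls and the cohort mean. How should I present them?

A hasty review would mark every call as possibly one too low, and so understate how well you know these numbers.

That warning belongs on calls that rest on a single primer pair. A variant under a primer, especially in a pseudogene, can stop one copy from amplifying. The sample then lands neatly in the next cluster down on every repeat, so tight groups and matching triplicates cannot settle the matter.

Your ligation results do settle it. Those probes bind at several other sites in the repeat and would still count a copy that your primers missed. Affected donors would read one lower by PCR than by ligation, and none of yours does.

Go ahead with the ordinary table. Head the column "Diploid copy number", enter the integers as called, and calculate the mean and its confidence interval as usual. Describe both assays in the methods and state that they agreed for all donors. You need no cloning, no upward correction and no footnote about undercounting.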